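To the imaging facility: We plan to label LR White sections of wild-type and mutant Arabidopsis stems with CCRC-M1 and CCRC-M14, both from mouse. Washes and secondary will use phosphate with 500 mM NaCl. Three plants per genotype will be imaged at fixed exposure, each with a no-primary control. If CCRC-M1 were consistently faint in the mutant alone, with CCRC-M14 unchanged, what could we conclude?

Reply: Lignin autofluorescence is the usual concern in stems, but your no-primary sections will account for it. What catches our eye is a loss of signal being interpreted against a concentrated, unvaried background. Such an ingredient can suppress binding and imitate a missing target.

For that, however, it needs a reagent that is sensitive to it. In wall labeling, the concern is rat LM and JIM antibodies, which can perform unevenly at 500 mM NaCl, probably through weakened binding, and so get 100 mM washes and secondary diluent. Your panel contains neither series. Both primaries are CCRC antibodies in their customary buffer.

You could conclude that the mutant has less accessible CCRC-M1 epitope, which doesn't necessarily mean less xyloglucan. Go ahead with 500 mM NaCl as planned, and report the difference in those terms.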